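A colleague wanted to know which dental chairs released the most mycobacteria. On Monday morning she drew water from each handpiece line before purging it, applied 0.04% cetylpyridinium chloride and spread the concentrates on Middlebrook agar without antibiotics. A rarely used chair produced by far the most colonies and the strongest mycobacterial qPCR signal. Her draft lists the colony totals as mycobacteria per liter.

The draft needs colony identities. This pretreatment only thins other bacteria, so in heavily colonized water fewer than a tenth of isolates may be mycobacteria, against three quarters or more in clean water. Idle lines favor both groups, which makes the qPCR agreement inconclusive. Heterotrophic counts would better expose the risk.

Those proportions may differ in dental lines, so she should measure hers. She should identify a random tenth or more of the colonies by MALDI-TOF or sequencing, then report each chair's total alongside total × (mycobacterial isolates ÷ isolates analyzed). Overgrown plates cannot clear a chair.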